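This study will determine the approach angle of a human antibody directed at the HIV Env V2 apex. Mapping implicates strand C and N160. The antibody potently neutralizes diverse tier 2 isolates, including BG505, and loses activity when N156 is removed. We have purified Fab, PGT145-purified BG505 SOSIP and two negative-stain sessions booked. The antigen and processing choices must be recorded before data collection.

We will use the existing closed trimer with its apex glycans intact. Closed trimers can give false negatives when a V2 antibody needs surfaces exposed only in the occluded-open state. Such antibodies typically neutralize tier 2 isolates weakly and improve without N156. Ours requires N156, as expected of a canonical apex broadly neutralizing antibody that favors closed Env. Removing that glycan would probably weaken binding, so the standard workflow applies.

We will first image the trimer alone to confirm its integrity. We will then incubate it with excess Fab, dilute and stain. Particles will be picked without a template and sorted by reference-free two-dimensional classification.

Intact trimer classes will enter three-dimensional classification and refinement without imposed symmetry. Antibodies of this kind often bind with one Fab per trimer, and threefold averaging would distort that density.

We will dock a closed Env model and a Fab model into the map, then report stoichiometry and the angle between the Fab's long axis and the trimer axis. We will not assign side-chain contacts at this resolution.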